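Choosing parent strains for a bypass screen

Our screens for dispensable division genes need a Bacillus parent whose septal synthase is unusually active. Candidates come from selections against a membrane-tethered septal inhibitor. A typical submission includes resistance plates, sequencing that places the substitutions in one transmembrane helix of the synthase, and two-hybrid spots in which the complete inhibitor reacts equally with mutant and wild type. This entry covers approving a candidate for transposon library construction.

Approve no strain on those records alone. A synthase that has simply stopped recruiting inhibitor can give the same spots and may bypass nothing.

1. Rebuild the allele at its native locus, because any wild-type synthase could still recruit inhibitor.
2. Image tagged inhibitor with an independent ring marker and score the share of rings occupied. This is the deciding observation. Blot the fusion too, because degradation can mimic failed recruitment.
3. Trim the inhibitor to a stable piece that still localizes, whether or not it inhibits. Run the two-hybrid assay with both this piece and the complete protein, since the piece can expose a hidden defect. Skip this step if no piece localizes.
4. Co-immunoprecipitate the piece with the synthase from replicate Bacillus cultures, relative to wild type, because spot colour is only qualitative.
5. Measure cells without inhibitor, because overactive division usually shortens them.

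Set aside candidates with empty rings, weakened binding and normal length. Test those with occupied rings or short cells further for activation. Nobody knows how often the spots mislead, so check every allele.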